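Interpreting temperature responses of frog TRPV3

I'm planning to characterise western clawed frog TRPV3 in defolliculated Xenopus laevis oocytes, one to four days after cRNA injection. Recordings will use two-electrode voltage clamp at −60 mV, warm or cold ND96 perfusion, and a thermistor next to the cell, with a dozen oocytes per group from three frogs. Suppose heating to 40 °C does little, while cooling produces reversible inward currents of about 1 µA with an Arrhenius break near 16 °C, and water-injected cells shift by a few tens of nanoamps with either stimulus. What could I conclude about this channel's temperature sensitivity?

Cooling can alter an oocyte's native conductances, its leak and the electrode potentials, so the first question is whether those could produce the current. The water-injected cells measure that background, since they share the same membrane machinery, perfusion and recording setup. They shift by a few tens of nanoamps, against about 1 µA with TRPV3, a difference of roughly 20- to 50-fold. Background would have to grow enormously, and only in cRNA-injected cells, to explain the response, and nothing here suggests that. Recovery on rewarming argues against membrane damage, while a dozen cells from three frogs makes an unusual batch unlikely.

An inward current at −60 mV in ND96 is what opening a nonselective cation channel should produce. Cooling slows ion movement through pores that are already open, so a large increase points to channel activation. The Arrhenius break marks where that activation becomes steep, and the adjacent thermistor ties it closely to the temperature at the cell. The cold response also shows that functional channels reach the membrane, so failed expression cannot explain the weak response to heating.

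You could conclude that western clawed frog TRPV3, expressed in oocytes, is reversibly activated by cold, with an apparent threshold near 16 °C, and shows little or no activation by warming up to 40 °C. Its temperature sensitivity thus runs in the opposite direction to that of warmth-activated mammalian TRPV3.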